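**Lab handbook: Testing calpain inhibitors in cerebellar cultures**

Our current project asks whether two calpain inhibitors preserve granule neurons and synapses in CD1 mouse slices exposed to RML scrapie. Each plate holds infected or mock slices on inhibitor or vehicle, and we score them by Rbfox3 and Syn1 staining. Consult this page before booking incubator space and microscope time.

1. Reserve 24 weeks and prepare backup cultures, because good slices last that long but poor ones die.
2. Concentrate replicates on days 140 and 168, with 168 primary. Wild-type slices degenerate roughly when infected mice do, so a twelve-week harvest may show nothing to rescue.
3. Continue after prion load plateaus around week 11, because detectable damage lags by about two months.
4. Require loss in infected vehicle slices against age-matched mocks, since protection is otherwise untestable.
5. Shorten this schedule only if a pilot shows earlier loss. The supporting evidence is limited.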